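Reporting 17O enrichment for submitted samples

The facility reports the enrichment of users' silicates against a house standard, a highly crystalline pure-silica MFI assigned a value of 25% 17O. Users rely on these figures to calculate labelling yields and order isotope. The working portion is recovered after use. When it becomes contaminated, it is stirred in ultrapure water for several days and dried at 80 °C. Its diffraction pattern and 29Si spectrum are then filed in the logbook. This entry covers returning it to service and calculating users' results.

The usual approach is to see that the structural checks match and carry on using 25%. However, those checks do not measure enrichment. Water breaks and re-forms Si–O–Si bonds even in hydrophobic zeolites with no detectable silanols, replacing labelled oxygen while leaving the structure much the same. A depleted standard makes every user's result too high.

1. Withdraw any portion that has been wet. Exchange starts within hours, so an overnight wash counts.

2. Estimate what is at stake. A week of stirring may replace roughly a third of the oxygen in MFI, inflating results by about half. This guide is inferred from uptake in few preparations, so never use it as the correction itself.

3. Dry and weigh the portion. Retained water distorts the mass, and any enriched liquid can swamp the spectrum.

4. Record short-flip-angle 17O MAS spectra of it and of a reserve of known enrichment that has never been wet. Use identical settings and adequate recycle delays so that the areas are comparable.

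5. Calculate x = xref × (I/m)/(Iref/mref), where I is area per scan, m is mass and "ref" denotes the reserve. Allow several percentage points of uncertainty. This is the standard's new value.

6. Log the exchanged fraction, f = (x − x0)/(xw − x0), with x0 the previous value and xw about 0.0004 for ordinary water. Matching the old signal-to-noise now takes 1/(1 − f)² times the scans.

7. Confirm the Si–O–Si signal by triple-quantum MAS, which excludes mobile water. Keep the 29Si and diffraction checks for detecting damage.

8. Multiply results issued since the latest wash by x divided by the value used, and notify the users. Flag results from between earlier washes as uncertain.

9. Store the reserve dry and recalibrate after every wetting. Exchange can level off, so a fixed deduction per day is unreliable.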